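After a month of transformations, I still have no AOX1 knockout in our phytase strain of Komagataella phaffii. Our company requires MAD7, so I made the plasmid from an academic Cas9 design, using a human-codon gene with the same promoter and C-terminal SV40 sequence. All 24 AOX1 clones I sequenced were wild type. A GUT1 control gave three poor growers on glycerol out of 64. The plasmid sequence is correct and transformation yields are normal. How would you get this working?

Most people would recode MAD7 for the host or drive it harder. Host optimization, however, can abolish editing and make transformants scarce, and stronger expression is no assured fix. Too much nuclear nuclease may be toxic, although that remains untested.

Change the nuclear localization signal first. SV40 works for Cas9, yet MAD7 in this yeast can perform more than ten times better with the signal from the host protein Set7.

1. Rebuild your reading frame so that it contains the start codon, human-codon MAD7, one C-terminal Set7 signal and the stop codon. This is the change most likely to matter.
2. Retain the SV40 plasmid for comparison. Ideally, put both signals on two more human-codon genes as well. Different codings can vary severalfold, and their effects depend on the signal.
3. Express the guides with the developer's scaffold intended for E. coli, flanked by ribozymes. Any advantage over the yeast scaffold is likely to be modest.
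4. Check that your spacers are 21 nucleotides long and sit beside motifs beginning with three thymines. Motifs beginning with cytosine almost never work here. Prepare at least two guides per gene, since some are inactive.
5. Compare the plasmids at GUT1 under identical conditions. Score 40–70 randomly chosen transformants each on glycerol, and note any drop in yield as a possible warning of toxicity.
6. Take the winner to AOX1 and estimate its disruption frequency, p, there. Screening ln(0.05)/ln(1−p) colonies gives a 95% chance of a hit, which means 14 colonies at 20% or 29 at 10%.
7. Sequence the candidates and keep a frameshift. Expect around a third of MAD7 edits to preserve the reading frame.

The case for Set7 rests on a narrow range of conditions and says nothing about N-terminal or doubled signals, so let your own comparison decide. Even an excellent GUT1 result will not guarantee easy editing at AOX1.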